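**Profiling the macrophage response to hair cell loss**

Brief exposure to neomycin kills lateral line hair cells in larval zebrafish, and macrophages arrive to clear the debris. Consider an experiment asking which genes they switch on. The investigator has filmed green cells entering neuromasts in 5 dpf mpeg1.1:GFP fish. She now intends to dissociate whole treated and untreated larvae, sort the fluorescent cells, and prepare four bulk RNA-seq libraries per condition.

The cells in her tube will be more varied than those in her films. Whole larvae of this age contain several immune populations that express *mpeg1.1* in their own right. Neither a GFP threshold nor an autofluorescence gate can define macrophages among them, and any shift in their proportions can resemble gene regulation. The accompanying populations are recognized by marker expression.

| Population | Markers |
|---|---|
| Metaphocytes | *cldnh*, *epcam*, *prox1a* |
| Dendritic-like cells | *flt3*, *spock3*, *hepacam2* |
| NK-like cells | *eomesa* or *gata3* |
| Neutrophils | *mpx*, *lyz* |
| Unidentified cells | *rbp4*, *sparc*, *col1a2* |

The essential measure is a second, independent criterion of identity. Breed in another macrophage reporter, such as red *mfap4*, and label neutrophils in a third color where possible. Activation reporters are unsuitable, as *irg1/acod1* may leave roughly half the responding macrophages unlabeled.

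Dissociate the larvae in cold trypsin on ice. Keep 1 µM actinomycin D in the digest and washes to restrain transcription caused by handling. Using nontransgenic, single-color and fluorescence-minus-one controls for each reporter, select live, non-autofluorescent singlets, reject labeled neutrophils, and collect cells bearing both macrophage reporters.

Because this strategy rests on reasoning, it must be tested locally. Measure the tabulated markers by qPCR in double-positive, GFP-only and total GFP-positive cells, looking for depletion in the first group. Dendritic-like markers deserve particular attention because related myeloid cells may express both reporters. Quantify the contaminants that remain by single-cell sequencing or in situ hybridization, since their share depends on line, stage and dissociation. Examine the GFP-only fraction for excluded macrophage subsets before fixing gates for every replicate.

Finally, inspect the libraries, where a joint rise in one population's markers suggests contamination. Should no second reporter validate, use single-cell sequencing and total the macrophage counts within each biological replicate, or report the bulk profiles as those of mpeg1.1-positive cells.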